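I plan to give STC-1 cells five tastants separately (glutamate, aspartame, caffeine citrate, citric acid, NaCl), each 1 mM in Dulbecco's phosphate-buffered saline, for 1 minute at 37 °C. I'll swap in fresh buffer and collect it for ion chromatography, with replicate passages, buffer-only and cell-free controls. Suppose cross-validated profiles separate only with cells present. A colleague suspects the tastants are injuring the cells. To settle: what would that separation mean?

Injured cells leak potassium and other ions, so damage could in principle give profiles that need cells to be present. For that to explain the separation, these tastants would have to breach membranes, to differing degrees, at 1 mM within one minute.

That is very unlikely. Adding 1 mM NaCl to buffer already containing about 138 mM is a change of under 1%. Glutamate, aspartame and caffeine are not acutely damaging at this dose, and glutamate toxicity in susceptible cells needs much longer exposure. Citric acid and caffeine citrate are the best candidates, but roughly 10 mM phosphate should hold the pH near 6.8 to 7, which cells easily tolerate for a minute. Osmolarity moves by about 1% at most. Any stress from swapping the buffer is shared by the buffer-only wells.

A minute is, however, ample for receptors, channels and transporters to act. The cell-free controls show that leftover tastant on the plastic does not produce the separation, and cross-validation with replicate passages supports its reproducibility.

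Injury is therefore not a credible explanation under these conditions. The separation would mean that STC-1 cells respond to or handle these compounds differently, leaving ion profiles in the fresh buffer that are distinct enough to tell the tastants apart.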